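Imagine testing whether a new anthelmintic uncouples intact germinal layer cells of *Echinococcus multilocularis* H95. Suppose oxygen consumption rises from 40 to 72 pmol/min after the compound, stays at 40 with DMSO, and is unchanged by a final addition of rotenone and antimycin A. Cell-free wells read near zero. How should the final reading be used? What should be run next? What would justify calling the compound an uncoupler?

Most people would first subtract the final reading.

**Is that valid?** No. These cells can keep respiring despite both inhibitors, a thinly documented, unexplained effect, so subtraction can erase real respiration.

**What comes next?** Test vehicle, usual and tenfold inhibitor doses for an hour after FCCP, alongside mammalian cells and cell-free wells. Subtract only a lowered plateau that uncouplers cannot raise.

**What if only the mammalian cells respond?** Compare (72 − 40) / 40 = 0.8 with DMSO's zero. Conclude uncoupling if the same concentration also lowers fluorescence of the membrane potential dye TMRE.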